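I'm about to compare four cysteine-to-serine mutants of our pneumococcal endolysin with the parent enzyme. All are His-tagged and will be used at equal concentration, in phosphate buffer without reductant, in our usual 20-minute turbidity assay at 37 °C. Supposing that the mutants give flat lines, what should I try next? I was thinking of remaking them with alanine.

First consider what a flat line would mean. You would be stopping damaged enzymes at a time that suits the intact one, and a cutoff like that lumps latecomers together with true failures. Veterinary laboratories meet this when typing Campylobacter fetus by its hydrogen sulfide production: slow producers leave the test strip unblackened at three days, although most darken it by five.

Your twentieth minute is their third day, and you could end up replacing four functional proteins.

So try the same wells for longer. Lysis curves can be S-shaped, and without reductant, mutants like yours can idle for an hour or more, then lyse quickly and kill about as well as the parent by three hours. Record for at least that long, and until the curves level off, with enzyme-free cells alongside. Give each mutant two numbers, its lag and its maximal rate. Count viable cells against time-matched controls at one and three hours before ordering new constructs.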